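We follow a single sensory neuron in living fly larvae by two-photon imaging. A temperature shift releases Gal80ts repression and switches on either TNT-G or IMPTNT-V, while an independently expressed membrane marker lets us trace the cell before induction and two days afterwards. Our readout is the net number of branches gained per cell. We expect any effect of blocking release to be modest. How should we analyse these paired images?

Pairing accounts for each cell's starting size, but it cannot show how that cell would have grown with neither protein. Your temperature shift also induces IMPTNT-V, which can alter branching a little and may not be completely inactive. Two similar growth curves could both be perturbed.

1. Run marker-only larvae alongside both lines, with the same driver, Gal80ts, background, heating and laser exposure.
2. Subtract each cell's first count from its second, keeping dendrites apart from any axon terminals you image.
3. Average these gains to get R for marker only, I for IMPTNT-V and T for TNT-G.
4. Report T − R, I − R and T − I with confidence intervals, using larvae as the replicates.
5. Confirm that differences in marker brightness are not changing which branches you can see.

If I falls between R and T, your original comparison may understate the change in growth. Accept IMPTNT-V as neutral only if the interval for I − R rules out a shift you would care about. Its effect is poorly documented and could differ after brief induction, so let your own larvae settle the matter.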